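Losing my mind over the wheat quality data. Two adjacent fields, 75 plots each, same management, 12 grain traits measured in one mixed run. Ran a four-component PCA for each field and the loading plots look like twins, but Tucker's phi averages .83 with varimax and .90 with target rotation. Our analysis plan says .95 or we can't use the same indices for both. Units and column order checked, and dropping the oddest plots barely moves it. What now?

Your .90 is weak evidence against shared indices. Separate PCAs often miss .95 even for exactly shared components, because each absorbs its own noise and rotation can leave shared and field-specific components mixed.

Instead, impose sharing and measure the lost fit, using common and cluster-specific simultaneous component analysis with each field as its own cluster. Standardise traits within field and fit both jointly, constraining zero, one, two, three, then all four components to identical loadings. Keep as many shared as you can before explained variance drops appreciably.

Similar components can pass as shared, and the method's reliability with only two fields is uncertain, so calibrate it. Pool the standardised plots, split them randomly into two sets of 75, and repeat both analyses 1,000 times. If your fit loss and .90 sit within those distributions, you have no evidence that the fields differ. In the worst 5%, suspect a real difference, although spatial correlation between plots makes this test somewhat too ready to find one.

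Also look at phi for each component, since loading plots usually show only the stable first two, and work through these causes:

- You may be keeping too many components. Three values near .97 and one near .70 would give your average. Run parallel analysis, and if it supports only two or three, refit with that number and compare.
- A trait may vary much less in one field, weakening its correlations. Compare standard deviations and each trait's loading differences after rotation, and confirm that both PCAs used correlation matrices. If one or two traits account for the gap, try indices without them.
- A soil or moisture gradient may be linking traits in one field. Map the scores by plot position, and if you see a pattern, remove row and column trends and refit.

Whatever turns up, report that the planned four-component analysis missed the threshold, and document any revision as a deviation agreed with your collaborators before you test outcomes.

If sharing costs little fit, I'd propose the joint model's common components as your indices. As support, score every plot with both fields' aligned weights and see whether the scores correlate above about .95. If the plan cannot be amended, share only components that pass individually, if permitted, and compare the remaining traits directly.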